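Whenever you take something apart, you risk dislodging more than you intended, and the loosest pieces go first. Think of people who deliver newly made proteins into isolated mitochondria. They often precipitate the protein and unfold it in urea to ease its passage. For strongly targeted proteins that can reduce delivery, probably because it also removes helpers acquired from the cell extract. The reagent has no way of sparing the associations you happen to need.

Now take a different job.

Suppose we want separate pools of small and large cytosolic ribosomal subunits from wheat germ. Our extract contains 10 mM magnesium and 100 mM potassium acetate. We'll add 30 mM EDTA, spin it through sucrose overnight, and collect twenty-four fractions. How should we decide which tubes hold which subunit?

You might reach for antibodies, but then you'd be identifying a dismantled object by a detachable part. If that part drops off, your signal follows it.

EDTA is our urea, and the ribosomal proteins are our helpers. Taking away magnesium separates the subunits, but it also loosens their RNA, so you could end up pooling released protein and throwing the subunits away.

We know what to watch for from human lysate. There, this dose appears to strip RPS10, or eS10, essentially completely, leaving it atop the gradient, while RPLP0, or uL10, comes off in part. Wheat may differ, so check. Keep every fraction from treated and untreated extract, and find the subunits by absorbance and by their 18S and 25S rRNAs, the latter being the plant counterpart of 28S. Pool on that basis. If you want a protein marker for later runs, blot the whole gradient and first show that it follows its rRNA after EDTA.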